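In fixed, permeabilised bacteria, rhodamine–Hoechst probes for PAINT imaging of DNA are brighter in Tris with cysteamine (MEA) than in PBS. PAINT relies on transient binding and needs no switching buffer, so plain PBS is the usual choice and gives usable images, but it costs photons and precision. Expect Tris/MEA to cut localisation uncertainty by about a third for JF503-Hoechst, and by less for the JF549 and JF646 conjugates. Binding events last about as long in either buffer, so fear of thiol-induced blinking is no reason to stay with PBS.

Use the complete recipe below. The buffers differ in pH, salt and buffer species as well as thiol, so this is not a like-for-like comparison of MEA, and those other differences could account for the whole gain. One possible mechanism is a changed local environment around the dye, and another is that MEA quenches triplet states or depletes oxygen. The recipe works whichever is right.

Permeabilise the fixed cells with 0.5% Triton X-100 for 45–60 minutes, then wash. Prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after adding the MEA. No oxygen scavenger is needed.

A workable range for the Hoechst conjugates is 400–800 pM. Start low and titrate upwards, stopping before single-molecule spots overlap, because the optimum depends on sample preparation and growth conditions. Record 10,000–15,000 frames under highly inclined (HILO) illumination at 1–5 kW/cm². Exposures of 20–30 ms suit the binding events, which last roughly 20–50 ms. Merge consecutive localisations for the final image.

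The gain holds in fixed E. coli for these three conjugates and for the membrane probes Potomac Yellow, 5-carboxy-Potomac Yellow and Potomac Gold, so you need not prove it again there. Do not count on it with Nile Red or Potomac Red. Check before relying on it in other organisms or with other dyes, and do not assume that the buffer suits living cells.

If you use another organism or dye, image the same fixed cells in PBS and Tris/MEA at identical settings, varying the order and washing at least three times between buffers, then compare photons per frame, nearest-neighbour precision before merging, and event durations. Anyone who wants to credit MEA itself must also include MEA-free Tris matched for pH and salt.

Avoiding thiols is still right when you combine PAINT with PALM, because reducing buffers can impair photoactivatable proteins such as PAmCherry. Thiol-free 150 mM Tris at pH 8.0 is workable there with JF503-Hoechst, although you should not count on the same brightness. For routine rhodamine–Hoechst PAINT in fixed bacteria, use the complete Tris/MEA recipe by default.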